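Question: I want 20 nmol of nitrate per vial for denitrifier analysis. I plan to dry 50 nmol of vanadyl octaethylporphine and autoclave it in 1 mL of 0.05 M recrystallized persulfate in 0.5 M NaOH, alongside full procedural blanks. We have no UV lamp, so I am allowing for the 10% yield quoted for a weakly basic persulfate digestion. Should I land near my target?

Best answer: Reagent nitrogen is the usual concern at this scale, but recrystallized persulfate and full blanks cover that.

What I would question is the efficiency you have imported from a different formulation. A poor yield is easily remembered as a property of the sample when it really records a limitation of the reagent. Compensate for a limitation you no longer have, and you overshoot. Your vials will hold 200 nmol N, so you could get up to ten times your target.

Persulfate at 0.05 M in 0.5 M NaOH oxidizes tens of nanomoles of this dried pigment's nitrogen almost completely without UV, hydrophobic though it is. The weaker recipe probably just runs short of hydroxide, although that explanation has not been proved.

Use 5 nmol of pigment, which contains your 20 nmol N. Dry it completely, add 1 mL of reagent, cap tightly, and start with 55 minutes at 120°C. Confirm the nitrate by chemiluminescence before the isotope run. If it is low, check the reagent's alkalinity before adding more pigment.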